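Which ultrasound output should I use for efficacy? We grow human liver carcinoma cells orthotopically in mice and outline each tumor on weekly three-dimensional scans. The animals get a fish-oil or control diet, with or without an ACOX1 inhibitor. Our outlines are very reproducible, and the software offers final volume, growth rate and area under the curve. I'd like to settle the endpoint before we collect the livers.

Keep all three as secondary outcomes and prespecify viable cancer burden from histology. Even a perfect outline includes whatever fills the tumor. In animals eating fish oil, inhibiting ACOX1 can deplete cancer cells with no detectable shrinkage, apparently because fluid, necrosis and possibly stroma fill the space. Evidence is sparse and may not carry over to liver tumors, but this procedure lets you check.

1. Use imaging for allocation, growth curves and welfare monitoring, and harvest every group after the same dosing period.
2. Dissect each tumor free, photograph it and weigh it. Cut it in half, drain it in a standard way and weigh it again. The difference is fluid.
3. Gently fix and paraffin-embed full cross-sections, then cut at least three evenly separated levels.
4. Stain for pan-keratin, vimentin and nuclei, using adjacent H&E to outline necrosis.
5. Scan everything and apply fixed thresholds with group identities hidden. This matters most, because picking intact regions throws away the response.
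6. Score keratin-positive cells only if they have intact nuclei and lie outside necrosis, since dead material retains keratin. Exclude host liver and bile ducts, which also express keratins. Tally vimentin-positive, keratin-negative stroma separately.
7. Divide viable cancer area by total tumor tissue area, counting necrosis and stroma but leaving out tears and emptied cavities. Multiply by drained weight for one burden per animal, and show both components.
8. Analyze log burden, comparing inhibitor with vehicle on each diet and testing the diet-by-drug interaction.

Check the software against hand annotations in all four groups. Also log lost tissue by group, as rejecting ragged slides could eliminate your best responders. Where ultrasound and burden disagree, see whether fluid, necrosis or stroma accounts for it. If composition proves similar throughout, your volumes are adequate. If your line stains poorly for keratin, use a human-specific marker.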